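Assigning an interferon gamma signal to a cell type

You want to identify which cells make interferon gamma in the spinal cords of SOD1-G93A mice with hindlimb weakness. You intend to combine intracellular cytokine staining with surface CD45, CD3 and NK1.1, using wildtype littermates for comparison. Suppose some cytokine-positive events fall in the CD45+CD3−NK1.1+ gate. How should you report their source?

Establish their lineage before calling them NK cells, because that gate can admit myeloid cells. With at least one antibody combination, microglia and other myeloid cells stain for NK1.1 more often in these cords than in wildtype. Not every lab sees this, so backgate your own events in both genotypes.

Move any CD45-intermediate CX3CR1+ microglia and CD45-high F4/80+ cells into separate categories. CD11b alone cannot make this split, since mature NK cells carry it too. Credit NK cells only with the interferon gamma in remaining events that also express NKp46 or CD49b.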